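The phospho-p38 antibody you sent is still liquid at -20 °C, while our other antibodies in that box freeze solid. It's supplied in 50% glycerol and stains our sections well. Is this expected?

Yes, that's expected. A 50% glycerol solution freezes below -20 °C, so the antibody stays liquid and is spared freeze-thaw damage. Your others are most likely in buffer with little or no glycerol.

Keep it at -20 °C, since it would freeze at -80 °C. There's no need to aliquot it. Just spin the tube briefly and pipette slowly, as the stock is viscous.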